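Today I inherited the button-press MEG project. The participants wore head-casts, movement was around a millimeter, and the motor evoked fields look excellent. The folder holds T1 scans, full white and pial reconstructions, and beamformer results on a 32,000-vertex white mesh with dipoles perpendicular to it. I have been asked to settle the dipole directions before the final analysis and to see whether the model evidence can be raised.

My first impulse is to recover the normals lost in decimation. But that buys about 10°, as would patch averaging, and I need roughly 15° before the sensors notice. I would also still be assuming that columns leave the white matter squarely.

Joining each white vertex to its pial twin changes direction by more like 25°, so my effort belongs there. I must not decimate the pial mesh separately. I will select its vertices with the retained white indices and reuse the white faces. Then I will set each orientation to (p − w)/‖p − w‖, pial minus white, keep the sources on the white surface, and regenerate the lead fields.

Before inverting, I will align signs and average atan2(‖a × b‖, a · b) over old and new directions a and b, hoping to clear 15°. Since the evidence for this is slim, I will compute new minus old free energy for everyone, counting values above 3 and below −3 separately, and look for displaced peaks. A win will show better fit without proving column direction.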